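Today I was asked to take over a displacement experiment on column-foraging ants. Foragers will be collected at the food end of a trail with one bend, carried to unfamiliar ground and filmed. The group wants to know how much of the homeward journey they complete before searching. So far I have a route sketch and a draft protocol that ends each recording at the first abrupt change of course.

That stopping rule would discard the data I need most. With a bend in the route, the first turn could be the ant taking up the inner leg's direction, and she may need neither trail odour nor known views to do it. Only her subsequent heading can tell me.

First I will survey each leg's homeward bearing, length and width, allowing ±arctan(half-width/length) around the bearing. Shifting the map so that capture coincides with release gives me a fictive bend and nest.

I will film for about five minutes if the legs are 2–3 m long. A new segment will start at any turn greater than 60° maintained for at least 20 cm, with its direction measured from that spot.

Next comes a Rayleigh test across ants for first segments, second segments and so on, using Z = nr², with n ants and mean resultant length r. Uniformity fits search, provided I have enough animals to detect direction.

Wherever headings agree, I will set their mean's 95% confidence interval against both legs and the directions to bend, nest and release. The inner leg suggests retracing, and release suggests backtracking. Anything unmatched stays unexplained. Bearing decides this, because I should expect turns as early as two-fifths to four-fifths of the way to the bend.

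Those early turns help, since the nest and inner-leg bearings differ there. I will compute atan2(eastward offset, northward offset) from each turn to the fictive nest and compare it with the actual heading in a paired circular test.

To probe the trigger, I need two treatments before displacement. Some far-end ants get 20 seconds at the bend, while others walk the outer leg's first half twice. If only the latter switch, path-integration state is implicated.

The evidence covers just one species, and separate vector memories remain an inference, so I will claim only what our headings show.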